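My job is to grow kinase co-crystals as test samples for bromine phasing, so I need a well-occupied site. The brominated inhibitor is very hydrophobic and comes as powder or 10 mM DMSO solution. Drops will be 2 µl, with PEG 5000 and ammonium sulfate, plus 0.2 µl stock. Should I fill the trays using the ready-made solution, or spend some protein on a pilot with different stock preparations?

What catches my eye is the jump from neat solvent to mostly water. Dissolving power largely disappears in that jump, so a clear tube tells me little. I'd have 0.9 mM greasy inhibitor in salt solution, and might lose every tray to precipitate. Cutting the dose could then cost occupancy, and with it my bromine signal.

I'll run the pilot, because a DMSO-soluble inhibitor can precipitate enough to stop crystals growing, and switching vehicle can save them. Beside DMSO I'll try 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, at 0.2 µl per drop. It probably works through micelles, and is only a starting point. Both stocks get protein-free and ligand-free controls, and I'll scale up whichever gives inhibitor density in an omit map.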